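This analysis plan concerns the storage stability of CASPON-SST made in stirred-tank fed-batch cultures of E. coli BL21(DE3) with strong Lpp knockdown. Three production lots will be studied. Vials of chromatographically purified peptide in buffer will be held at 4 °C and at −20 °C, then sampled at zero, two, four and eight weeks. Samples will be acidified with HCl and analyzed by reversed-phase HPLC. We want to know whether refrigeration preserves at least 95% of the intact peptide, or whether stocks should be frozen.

Reversed-phase HPLC will be the quantitative assay. Acid treatment followed by HPLC often misses nearly all CASPON-SST in the supernatant of reactor cultures with strong Lpp knockdown, and such supernatant has to be quantified untreated by SDS-PAGE. The vials in this study hold purified peptide, for which HPLC is suitable, so the usual procedure applies.

1. At week zero, three vials from each lot will be analyzed to establish that lot's starting concentration. At every later time, three unopened vials will be taken per lot and temperature, so that no vial is thawed twice.
2. Vials will be brought to room temperature and mixed gently. Each sample will receive the same HCl treatment, with the same interval before injection, and its dilution factor will be recorded.
3. Every session will include a buffer blank and a fresh dilution series of reference peptide spanning the expected concentrations. Samples will be injected in random order, with a check standard at intervals to track drift.
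4. The intact peptide peak will be integrated using fixed settings. Any new peaks will be recorded separately and excluded from the product area.
5. Concentration will be calculated as peak area minus the calibration intercept, divided by the calibration slope, and multiplied by the dilution factor. Samples above the calibrated range will be diluted and reinjected.
6. The percentage remaining will be 100 times the mean concentration at each time divided by the same lot's starting mean. Results will be plotted by lot and temperature, with the spread among vials shown.

If all three lots retain at least 95% through eight weeks at 4 °C, working stocks will be refrigerated for up to that period. Otherwise, stocks will be held at −20 °C for the longest tested period over which all frozen lots meet that threshold.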